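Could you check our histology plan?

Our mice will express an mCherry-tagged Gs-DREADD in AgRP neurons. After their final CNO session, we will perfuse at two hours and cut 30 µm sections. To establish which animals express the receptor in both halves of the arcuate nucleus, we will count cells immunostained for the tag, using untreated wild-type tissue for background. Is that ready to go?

Sorting animals by a stain can go wrong when the stain needs a further cellular response, because good animals lacking that response get discarded. With this receptor, that happens if you rely on c-fos. Unlike Gq, Gs can phosphorylate CREB in AgRP neurons and drive days of feeding without detectable c-fos, so claims about activation should rest on phosphorylated CREB.

Your count involves no such response. You are asking where the receptor is, and the antibody binds a tag on that very protein, whatever happens downstream. Go ahead: stain the tag, set the threshold from your wild-type sections, and score each side.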